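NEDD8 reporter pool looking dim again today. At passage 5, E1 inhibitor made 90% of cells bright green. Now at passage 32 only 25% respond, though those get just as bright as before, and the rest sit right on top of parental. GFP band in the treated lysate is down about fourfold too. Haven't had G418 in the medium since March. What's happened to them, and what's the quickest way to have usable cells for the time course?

Most of my pool has stopped expressing the reporter. Without G418, either non-expressing cells have taken over or the transgene has been silenced. The responders are as bright as ever, so the inhibitor and degradation pathway are fine, and the drop from 90% to 25% accounts for the fourfold weaker band.

The quickest fix is to thaw a vial from around passage 5. I'll add G418 at the original selection concentration after a day or two of recovery, then repeat the E1 inhibitor test. If about 90% respond, I should be ready in roughly a week.

If there's no early vial, I'll reselect this pool for 10 to 14 days alongside a parental kill control. That may only partly work, because cells can retain resistance while silencing the reporter. The fallback is to sort the bright cells after about four hours in 5 µM MG132, wash well and allow a week's recovery before retesting. MG132 suits this better because it washes out much more readily than the E1 inhibitor. Simply gating the current pool won't do, since untreated responders are hard to distinguish from negatives.

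Once the cells pass, I'll freeze ten vials, maintain G418 between experiments and thaw afresh every ten passages or so. I should also recheck any results collected since March, as bulk signals may have been drifting downward.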